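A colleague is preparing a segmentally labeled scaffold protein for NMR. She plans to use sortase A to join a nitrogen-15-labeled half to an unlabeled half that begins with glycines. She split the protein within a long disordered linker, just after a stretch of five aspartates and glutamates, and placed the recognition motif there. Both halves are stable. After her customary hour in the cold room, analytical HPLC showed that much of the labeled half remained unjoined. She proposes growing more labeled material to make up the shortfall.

Before buying more isotope, she should rebuild the junction. Cutting in a disordered linker dealt with steric access, but it left an acidic stretch against the motif, where it can impede ligation regardless of flexibility. Scaling up would waste the same fraction of expensive protein.

I recommend one glycine between that stretch and the motif, with the conventional trailing glycine retained. A glycine-serine spacer of ten residues should react sooner, but would lengthen the very linker she wants to observe, and her stable halves can tolerate waiting.

She should also move to room temperature and budget several hours. A small trial, sampled at 30-minute intervals over four hours, will show by HPLC when the joined product stops accumulating. It must contain the real unlabeled half at its working concentration, because a protein in slight excess may join more slowly and less fully than concentrated triglycine.

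Experience with this remedy is limited, so that trial should precede any large preparation. Finally, she should overlay the product's amide spectrum on that of the native protein, looking especially near the junction.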